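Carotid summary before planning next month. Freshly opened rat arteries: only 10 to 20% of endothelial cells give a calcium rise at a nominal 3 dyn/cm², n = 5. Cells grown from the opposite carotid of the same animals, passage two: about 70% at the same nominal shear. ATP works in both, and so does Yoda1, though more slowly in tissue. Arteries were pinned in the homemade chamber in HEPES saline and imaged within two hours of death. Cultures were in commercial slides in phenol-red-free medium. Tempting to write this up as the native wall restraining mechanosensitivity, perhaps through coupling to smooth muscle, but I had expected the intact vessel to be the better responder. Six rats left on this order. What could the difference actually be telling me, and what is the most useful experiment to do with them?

The difference most likely reflects your chambers or solutions, which both changed along with the preparation, or how the rats were killed.

1. The tissue may see less shear than you calculate, because flow bypasses it or the gap is wrong. Shear varies with the inverse square of channel height, and slow Yoda1 responses could reflect poor delivery. Measure the gap, track beads just above the endothelium and correct the flow.
2. If you used pentobarbital, check the brand. Some formulations, such as Pentoject, can silence carotid flow responses despite washing while sparing agonist responses. Cultures would probably have recovered by passage two.
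3. Medium may support responses that saline doesn't, through amino acids, pyruvate or serum. Match solution, calcium, pH and temperature, including 2 mM pyruvate.
4. The biology may differ. Carotid endothelium is adapted to tens of dyn/cm², so static cultures may find 3 a stronger stimulus, though opened carotids can respond well to it.

Before using any rats, test your cultures in saline in the commercial slides, then on coverslips at tissue height in the homemade chamber with medium. A drop identifies the solution or chamber respectively.

Then use four rats for shear response curves at 3, 10, 20 and 40 dyn/cm², with one carotid in saline and its partner in medium. Allow ten minutes between steps, vary their order and finish with ATP. Kill by CO₂, but if you've been using pentobarbital, keep two of the four on that product. Recovery only with CO₂ implicates it, which the last two rats can confirm.

If tissue still responds poorly after CO₂, use the last two to pilot freshly isolated endothelial sheets against intact artery. Responsive sheets would support restraint by the wall, though not specifically smooth muscle coupling, while quiet, ATP-responsive sheets would favour sensitivity acquired in culture.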